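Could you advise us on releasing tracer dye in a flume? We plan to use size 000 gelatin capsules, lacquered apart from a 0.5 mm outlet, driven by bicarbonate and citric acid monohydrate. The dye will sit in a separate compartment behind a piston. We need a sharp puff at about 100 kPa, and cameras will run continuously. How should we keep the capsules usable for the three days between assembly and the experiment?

One naturally worries about dye wetting the powder, but the separate compartment keeps them apart. The harder issue is that your puff is only as strong as the outlet at the moment it gives way, and that outlet is exposed to water throughout. With any closure that deteriorates in service, a treatment that calms the driving reaction also gives the closure time to weaken.

Here the tempting treatment is to dry the acid. Yet lacquer admits so little water that the monohydrate's own supply helps generate the gas. Without it, pressure climbs slowly and the burst falls from roughly 120 to 45 kPa, probably because the gelatin has softened for longer. You would get a feeble release and might misread it as poor jet penetration.

For three days, keep the water in the acid and take it out of the air. Use about 420 mg per capsule, at 1.2 parts bicarbonate to one part undried monohydrate by mass. Mix, fill and seal with UV-curing glue at 15–19% relative humidity, then heat-seal in foil with that air inside. Avoid both the refrigerator and desiccant sachets, which make shells brittle. Stored capsules fire later, which your cameras can accommodate. Before booking the flume, compare pressure traces from at least five fresh and five stored capsules against your 100 kPa requirement.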